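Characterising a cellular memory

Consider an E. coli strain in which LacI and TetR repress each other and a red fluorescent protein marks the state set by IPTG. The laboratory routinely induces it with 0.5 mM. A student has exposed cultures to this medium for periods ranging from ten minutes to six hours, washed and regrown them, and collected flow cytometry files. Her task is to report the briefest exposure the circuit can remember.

These files can establish a minimum only for 0.5 mM. Stronger induction probably disables LacI sooner and more fully, so a requirement of hours may shrink to tens of minutes. Concentration and time must therefore be varied together. Pair each of 0.5, 1.25, 2.5 and 5 mM with 15, 30 and 60 minutes and one reliably long exposure. After washing and several doublings, find the earliest time at each dose that gives the required fraction of red cells. Continue upward until the benefit ends or growth suffers, and always quote the minimum with its concentration.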